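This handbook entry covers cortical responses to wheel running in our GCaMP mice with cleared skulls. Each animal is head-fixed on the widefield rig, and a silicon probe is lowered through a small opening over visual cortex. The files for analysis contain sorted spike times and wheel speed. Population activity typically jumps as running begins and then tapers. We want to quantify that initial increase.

1. Identify the signal. Fluorescence recorded through cleared skull can rise and fall with blood absorption, even after 405 nm correction, and needs GFP controls. These files contain electrically recorded spikes, so proceed normally.
2. Keep stable, well-isolated units, because probe drift can distort rates.
3. Align spikes to running onsets preceded by rest, which provides a clean baseline.
4. Divide counts by bin width and onset number, then subtract resting rate, to obtain the firing change.
5. Bootstrap mice and then onsets, because trials share animals. Report the increase as neural.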